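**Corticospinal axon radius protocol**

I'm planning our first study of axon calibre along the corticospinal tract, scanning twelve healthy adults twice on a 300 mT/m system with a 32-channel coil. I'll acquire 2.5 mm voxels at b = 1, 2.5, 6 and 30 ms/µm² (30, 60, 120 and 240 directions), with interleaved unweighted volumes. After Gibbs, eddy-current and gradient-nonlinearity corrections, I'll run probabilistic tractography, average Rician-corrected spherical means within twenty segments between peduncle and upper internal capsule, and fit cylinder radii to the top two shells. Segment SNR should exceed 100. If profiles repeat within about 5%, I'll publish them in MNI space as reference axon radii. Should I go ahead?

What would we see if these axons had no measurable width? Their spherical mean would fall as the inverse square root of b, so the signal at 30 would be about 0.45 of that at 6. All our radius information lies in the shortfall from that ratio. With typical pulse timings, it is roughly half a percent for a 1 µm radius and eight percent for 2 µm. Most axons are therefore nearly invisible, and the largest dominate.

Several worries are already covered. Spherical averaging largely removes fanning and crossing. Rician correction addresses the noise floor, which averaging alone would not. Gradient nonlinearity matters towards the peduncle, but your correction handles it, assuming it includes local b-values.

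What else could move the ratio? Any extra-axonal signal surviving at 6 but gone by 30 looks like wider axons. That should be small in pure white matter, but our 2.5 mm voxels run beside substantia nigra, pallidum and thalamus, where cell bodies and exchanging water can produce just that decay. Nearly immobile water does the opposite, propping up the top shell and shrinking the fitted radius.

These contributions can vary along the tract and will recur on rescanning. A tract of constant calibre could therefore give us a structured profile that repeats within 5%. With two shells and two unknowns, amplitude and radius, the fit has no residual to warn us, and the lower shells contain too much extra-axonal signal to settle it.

Does the model predict anything else that we have measured? Averaging discards all the angular information in 120 and 240 directions. In a coherent bundle, the second-order harmonic, or spherical variance, is attenuated by cylinder width just as the mean is. Given parallel diffusivity, its decay between the top shells yields a second radius, which must match the first if one axonal compartment supplies the signal. Structures oriented differently from the axons would contribute unequally to the two, so the radii could disagree while each repeats well. We cannot simply adopt the variance as the clean answer, because round cell bodies cancel from it but glial processes need not.

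I would keep the acquisition and make two changes to the analysis. First, compute both radii per segment, with parallel diffusivity fitted from b ≤ 6, and compare their paired differences with the scan–rescan differences. Second, if an offset remains that neither simulated noise nor plausible diffusivities can explain, publish both as effective MR radii that may include non-axonal signal. Agreement is necessary for reference axon radii, though it would not prove specificity.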